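When a PET scan shows radioactivity in bone, have the labelled cells that were injected really gone there? Often they have not. Cells that die release their radioactive metal, which circulates and lodges in the skeleton. Signal in blood likewise exceeds what donor DNA supports. An instrument finds a label wherever it ends up, with or without its original owner.

Try applying this to a simpler instrument.

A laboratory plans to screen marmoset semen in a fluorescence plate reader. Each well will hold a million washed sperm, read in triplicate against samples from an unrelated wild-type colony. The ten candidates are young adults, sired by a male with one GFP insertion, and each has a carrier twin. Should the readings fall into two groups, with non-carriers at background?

The reader, like the scanner, cannot tell where its signal came from. GFP corresponds to the metal and sperm to the bone. The counterpart of the injected cells is the twin's blood stem cells, received before birth. Their descendants might enter semen or leave protein on sperm, although such deposition has not been demonstrated. Non-carriers may therefore read above background and be mistaken for modest transmitters.

By flow cytometry, a non-carrier can show substantial sperm fluorescence while his sperm DNA tests negative. That evidence is slender, and the size of any effect in a plate reader is unknown, so two clean groups cannot be assumed.

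To find out, classify the males independently. Run transgene PCR on sperm DNA and on skin fibroblasts that have been frozen, thawed and grown for at least five more days to deplete blood cells. Repeat doubtful results on purified sperm. Expect half the offspring of a male positive in both tests to inherit the gene, and none from a male negative in both, however bright his wells.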